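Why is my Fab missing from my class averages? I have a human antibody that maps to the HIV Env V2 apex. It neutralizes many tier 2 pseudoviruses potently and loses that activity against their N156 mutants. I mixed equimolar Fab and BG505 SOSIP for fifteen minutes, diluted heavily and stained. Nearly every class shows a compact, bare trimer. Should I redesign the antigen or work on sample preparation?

A hasty redesign could remove something your antibody needs. Closed trimers hide the epitope from V2 antibodies that require occluded-open Env, which typically appear only on protomers and neutralize better without the N156 glycan. Those call for a stabilized N156Q trimer, checked for PGT145 binding and for integrity by EM.

Yours loses activity without N156, as expected of a canonical apex antibody that favors closed trimers. Keep your antigen. Use a generous Fab excess, incubate longer and dilute immediately before staining. If occupancy remains low, try mild fixation.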